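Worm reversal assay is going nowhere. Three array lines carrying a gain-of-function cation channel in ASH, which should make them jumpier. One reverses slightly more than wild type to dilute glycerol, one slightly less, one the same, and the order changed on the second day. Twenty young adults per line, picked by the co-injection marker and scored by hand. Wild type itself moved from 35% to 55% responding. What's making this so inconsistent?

Mostly sampling noise. With 20 worms, a response near 50% has a 95% interval of about 20 points either way, so 35% and 55% are indistinguishable. I'd tackle it in this order:

1. Score 60 to 100 worms per genotype over three days, blind and interleaved, with non-transgenic siblings as controls.
2. Standardise plate dryness, drop size and time off food (say 15 minutes), since all shift responses. Pick a glycerol concentration giving about 30% in wild type.
3. Arrays are mosaic, and the co-injection marker doesn't guarantee ASH expression. Tag the channel and check ASH after scoring, or use a single-copy insertion.
4. Chronic depolarisation can desensitise or kill ASH. Check DiI filling and responses to 1 M glycerol first, as both are quick. If either is impaired, lower expression or switch to acute channelrhodopsin stimulation.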